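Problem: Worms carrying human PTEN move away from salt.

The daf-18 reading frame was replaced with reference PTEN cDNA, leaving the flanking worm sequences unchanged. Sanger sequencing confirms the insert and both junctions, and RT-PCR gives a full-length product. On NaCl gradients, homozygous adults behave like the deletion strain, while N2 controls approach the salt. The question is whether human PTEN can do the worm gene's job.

The usual response is to trust these checks and declare the function unconserved, but neither shows that enough protein is made. PTEN flanked by the daf-18 promoter and 3′ UTR can mimic a null despite being able to substitute at single copy.

Remake the allele as daf-18 promoter, GFP::T2A, PTEN with a stop codon, unc-54 3′ UTR and selection cassette. Do not excise the cassette. Low protein is an unproven explanation, and exchanging the UTR alone may not suffice. Retest alongside N2 and a matched null, allowing for partial rescue.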